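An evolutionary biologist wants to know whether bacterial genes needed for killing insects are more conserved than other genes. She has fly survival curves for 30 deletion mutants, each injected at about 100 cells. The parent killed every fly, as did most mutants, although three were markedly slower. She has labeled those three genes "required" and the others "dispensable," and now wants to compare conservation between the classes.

The comparison inherits any errors in the labels, so begin with how they arise. As a simplified model, let the injected cell count be Poisson with mean m, and let each cell independently cause lethal infection with probability p. Survival is then S = exp(−mp). A deletion that halves p changes survival to √S.

When mp is 30, both strains leave essentially no survivors. When mp is 3, the parent leaves about 5% and the mutant about 22%. The same defect becomes visible only near the edge of complete killing. This illustrative model omits timing, but death times can also converge in overwhelmed hosts. Thus three obvious mutants cannot validate the other 27 labels.

She should reduce the parent dose in threefold steps to reach 90–95% mortality, then retest the panel there and at threefold more. Each group needs over 50 flies, a plate-verified dose, extended observation and independent repeats. Log-rank comparisons with the concurrent parent, allowing for multiple testing, then sort mutants into those attenuated at both doses, only the lower, or neither. She can compare conservation across those classes.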